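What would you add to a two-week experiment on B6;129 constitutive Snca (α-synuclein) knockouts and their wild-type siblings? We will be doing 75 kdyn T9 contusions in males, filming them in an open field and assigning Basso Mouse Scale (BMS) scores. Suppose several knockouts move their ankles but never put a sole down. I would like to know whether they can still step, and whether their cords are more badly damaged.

Add axon counts and, if knockouts trail their littermates, a second scoring session 15 minutes after SKF-81297 at 1 mg/kg intraperitoneally. This drug stimulates dopamine D1/D5 receptors.

Begin on days 7 and 14 with blind scoring before any injection. With no genotype gap, skip the drug. With a gap, dose both groups, keep the scorer blinded, and record who achieves sole stepping, a BMS of 4 or more. Time their movement in both sessions so you can recognize simple arousal.

Scores alone undersell these mice. After your injury, this knockout line walks around two points worse than controls while more axons survive just above the lesion centre. On day 7 the agonist briefly brings them to about control level. By day 14 the lift is only around one point, but non-steppers start stepping, so look at that threshold as well as the mean. Control scores and movement time do not change.

Controls have less room to improve, so a knockout-only response leaves the dopamine explanation unconfirmed. Use the counts to judge damage, the pre-injection scores to chart recovery, and the post-injection scores to say who can still step.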